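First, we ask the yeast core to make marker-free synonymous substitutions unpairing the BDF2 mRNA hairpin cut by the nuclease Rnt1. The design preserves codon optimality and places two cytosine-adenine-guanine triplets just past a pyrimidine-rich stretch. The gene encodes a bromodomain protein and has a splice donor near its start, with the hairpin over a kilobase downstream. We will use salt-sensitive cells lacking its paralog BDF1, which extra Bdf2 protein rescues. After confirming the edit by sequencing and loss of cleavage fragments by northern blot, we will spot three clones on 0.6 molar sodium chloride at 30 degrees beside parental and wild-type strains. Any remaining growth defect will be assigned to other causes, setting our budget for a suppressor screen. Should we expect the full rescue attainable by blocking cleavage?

Synonymous changes can slow translation or destabilise a message, but preserving codon optimality makes that a minor concern here. A stray mutation in one clone could also distort growth, which your three clones should expose. Salt harms cells in many ways, yet extra Bdf2 rescues this background, so the real issue is how much functional message your edit preserves.

The new bases have another possible meaning to the cell. A cytosine-adenine-guanine triplet just after a pyrimidine-rich stretch resembles a splice acceptor, and you are adding two. Unpairing the hairpin also makes that region more accessible. BDF2 already has a donor near its start, which the spliceosome uses to send transcripts into decay. A kilobase is long for a yeast intron but does not prevent splicing. Use of your new sites would require a suitably placed branch point, which I cannot confirm from your description.

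If they are used, splicing would remove over a kilobase, including much of the coding sequence. The product would be degraded or would encode a badly damaged protein. Transcripts spared by Rnt1 could thus be lost through a route that your own edit strengthened. Sequencing would still confirm the design, the cleavage fragments would still disappear, and all three clones would agree. You could then mistake a flaw in the allele for an independent cause of salt sensitivity and budget a screen around it.

You should not count on full rescue from this design. I think partial rescue through added splicing is a substantial risk, though its size is uncertain. Before ordering, have the core choose synonymous changes that unpair the hairpin without creating acceptor-like sites. Then, in salt-treated cells, compare the edited and parental strains by RT-PCR from upstream of the donor to beyond the hairpin, confirming that intact message rises without new spliced products. Set the screen budget only from the defect remaining after that.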